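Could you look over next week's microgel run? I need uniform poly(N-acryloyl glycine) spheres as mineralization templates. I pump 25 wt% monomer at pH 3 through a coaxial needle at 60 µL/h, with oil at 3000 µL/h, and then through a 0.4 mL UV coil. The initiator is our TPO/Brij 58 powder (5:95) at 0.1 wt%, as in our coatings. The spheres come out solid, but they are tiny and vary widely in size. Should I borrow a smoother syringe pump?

Change the recipe before the pump. Your initiator brings nineteen parts surfactant for each part TPO. That is harmless in a coating, but at a needle it lowers the interfacial tension and encourages jetting, which would explain your tiny, mixed spheres.

1. Run photorheology at 0.1, 0.01 and 0.001 wt% powder, and adopt the lowest that sets dependably. I expect the last to do. To prepare it, make a stock of 10 mg powder in 10 g water and include 50 mg in 5 g of feed.

2. Hold the monomer at 25 wt% and pH 3, because dilution or higher pH slows gelation. Save any calcium for after curing, since it encourages satellite droplets.

3. Enlarge the lit coil to 1.1 mL. At 3.06 mL/h, that extends exposure from about 8 to 22 minutes. Make sure this is at least ten times the film's gel time.

4. Confirm steady dripping, easing the oil flow if necessary.

5. Measure about 100 spheres in oil, looking for a standard deviation under 10% of the mean diameter, and verify conversion by FTIR. Treat cloudiness or debris with more time under the lamp first.

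The surfactant explanation is an inference, so begin at your existing flows to see what the lower loading does.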